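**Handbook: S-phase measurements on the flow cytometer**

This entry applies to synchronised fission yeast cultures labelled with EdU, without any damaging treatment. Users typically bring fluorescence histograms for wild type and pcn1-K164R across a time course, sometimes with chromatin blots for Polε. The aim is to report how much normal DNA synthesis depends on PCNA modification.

Each cell's fluorescence sums synthesis across its genome, so faulty PCNA can lower it regardless of modification.

1. Include the ubiquitin and SUMO ligase deletions, rad18Δ and pli1Δ. Neither reproduces K164R's reduced bound Polε, and rad18Δ progresses almost normally, so K164R is probably partly defective.
2. Credit ubiquitylation only with defects shared by rad18Δ and K164R and no worse in their double mutant, which indicates one pathway.
3. Assay rad18Δ for delayed late regions, diminished loaded PCNA and additional single-stranded gaps, which total fluorescence misses.
4. Verify this pattern yourself, because laboratories disagree.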